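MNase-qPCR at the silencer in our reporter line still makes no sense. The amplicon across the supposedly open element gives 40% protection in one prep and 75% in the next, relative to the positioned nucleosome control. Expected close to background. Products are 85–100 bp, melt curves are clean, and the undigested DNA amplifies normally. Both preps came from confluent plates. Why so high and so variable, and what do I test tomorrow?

My best bet is uneven underdigestion, since confluent plates can give variable nuclei yields and clumps. Alternatively, the silencer really holds a fragile nucleosome or repressor complex.

1. Tomorrow I'll run both preps on a gel. A longer ladder in the 75% prep would implicate digestion.
2. I'll digest equal counts of well-dispersed nuclei with 0, 0.5, 1, 2 and 4 times my usual MNase, aiming for about 80% mononucleosomes.
3. I'll include a known open site and normalise each amplicon to its own undigested DNA, in triplicate, since my discrepancy is under one cycle.

If the silencer falls with the open control, I'll standardise on that dose. If it stays protected, I'll use H3 ChIP to test for a nucleosome, possibly on silenced reporter copies. If it binds REST or CTCF, light native digests may leave protected fragments of about 130 bp, enough to span my amplicon. That varies between protocols, so I'd check with factor ChIP alongside.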